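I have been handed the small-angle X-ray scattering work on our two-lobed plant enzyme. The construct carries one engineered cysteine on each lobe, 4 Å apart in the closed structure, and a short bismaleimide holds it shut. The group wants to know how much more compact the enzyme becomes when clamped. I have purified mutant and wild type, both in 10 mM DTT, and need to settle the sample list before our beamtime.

Normally I would compare crosslinked with untreated mutant in storage buffer, but both could be shut. Cysteines this close can form their own disulfide, which may survive 10 mM DTT. I should expect the untreated protein to look compact already, so matching curves would say little about clamping.

I need to find conditions that release it. First I'll make the reference by reducing thoroughly, removing DTT and crosslinking immediately. Then I'll measure reference, untreated mutant and wild type in 0, 10, 25, 50, 100 and 150 mM fresh DTT, each with a matched blank. The bismaleimide resists reduction, so expansion of only the untreated mutant points to a disulfide. Changes in all three suggest a general DTT effect.

Release might take more than 50 mM, although that figure rests on indirect evidence from one helicase. I'll choose the lowest concentration and shortest incubation at which the difference levels off, and keep that DTT present during exposure. A sizing column in ordinary buffer could let the bond reform. Mass spectrometry of acid-quenched, denatured and alkylated aliquots will check the redox state.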